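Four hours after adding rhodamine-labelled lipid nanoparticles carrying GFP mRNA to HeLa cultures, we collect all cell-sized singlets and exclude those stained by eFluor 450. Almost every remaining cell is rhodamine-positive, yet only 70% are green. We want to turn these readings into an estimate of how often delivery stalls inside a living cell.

Suppose particles damage a fraction d of singlets, leaving them loaded but silent. The dye removes a fraction e of singlets, all damaged, so damaged cells form h = (d − e)/(1 − e) of those retained. eFluor 450 may catch only half, although evidence is narrow. Taking d = 0.30 and e = 0.15 would explain 18 of your 30 percentage points.

Therefore, back-gate the non-green cells, looking for low forward scatter, and measure d with propidium iodide/Annexin V on unfixed cells. Consider stalled delivery only for stain-negative cells with normal scatter.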